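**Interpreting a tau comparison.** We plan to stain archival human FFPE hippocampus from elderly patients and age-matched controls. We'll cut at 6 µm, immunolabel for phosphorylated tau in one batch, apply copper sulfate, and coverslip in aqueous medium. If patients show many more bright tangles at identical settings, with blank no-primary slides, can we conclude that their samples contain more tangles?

**Best answer:** Quenching after staining invites a question, because a treatment that dims background can also dim the label. In millimetres-thick, solvent-cleared blocks, copper can suppress specific signal, probably via the bound fluorophores. It's best applied before antibodies there, and checked on matched pieces, since labs report mixed results.

Your specimens, however, are 6 µm sections in aqueous mountant. For these, copper after staining is established practice and usually costs only modest signal. Both groups receive the same treatment, and you're counting bright structures.

You could therefore conclude that the patients' sections contain more tau-positive tangles. Keep your order: stain, apply copper, rinse and mount. Check the no-primary slides as planned, and count both groups with the same threshold.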